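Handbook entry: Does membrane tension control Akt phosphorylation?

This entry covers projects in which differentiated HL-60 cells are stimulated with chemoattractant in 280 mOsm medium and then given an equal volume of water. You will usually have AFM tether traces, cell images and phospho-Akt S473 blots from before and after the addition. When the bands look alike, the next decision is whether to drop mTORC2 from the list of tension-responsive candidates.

1. Compare tether forces within cells first. Stimulated HL-60 cells can compensate at 140 mOsm, so unchanged bands may mean that tension never rose.
2. Inspect the images, because surviving leading edges suggest compensation.
3. Pilot dilutions down to 70 mOsm (three volumes of water), holding chemoattractant constant. Expect higher force and lost polarity there.
4. Repeat the blot at the mildest dose that reproducibly raises force, since judging mTORC2 requires a real tension increase.
5. Verify that dose in your own cultures, because findings differ between labs.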